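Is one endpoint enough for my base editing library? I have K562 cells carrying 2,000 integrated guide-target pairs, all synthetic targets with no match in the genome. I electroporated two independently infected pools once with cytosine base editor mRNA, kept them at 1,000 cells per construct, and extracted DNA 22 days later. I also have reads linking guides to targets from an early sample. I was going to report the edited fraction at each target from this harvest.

Calculate edited reads over total reads for each guide and position from the harvest you have, keeping the two pools separate at first. Your endpoint is suitable.

A harvest this late becomes a concern when dividing cells express the editor constitutively. In those cultures, measured editing can decline and replicates can disagree from about three weeks, possibly because cells with little editor activity keep outgrowing the rest. That is when you would run a time course and combine reads from an earlier, stable period.

You delivered mRNA once. The message and its protein are gone within days, so there is no continuing editor burden for cells to escape during the following weeks. The edits are simply inherited, and changes to your synthetic targets should not affect growth.

Go ahead with the ordinary checks. Keep guides with at least 100 reads in both pools, and compare the pools by correlation and mean squared difference before merging. Use your linking reads to allow for recombination, reporting edited reads / (total reads × correctly paired fraction).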